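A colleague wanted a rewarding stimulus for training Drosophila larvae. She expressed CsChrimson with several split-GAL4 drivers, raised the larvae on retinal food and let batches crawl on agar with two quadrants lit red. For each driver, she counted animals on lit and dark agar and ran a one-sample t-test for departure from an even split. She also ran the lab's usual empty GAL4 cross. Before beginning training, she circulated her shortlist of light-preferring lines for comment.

The shortlist needs one more cross before it can be trusted: both empty split-GAL4 hemidrivers with her CsChrimson stock. Her test assumes that larvae would divide evenly if the target neurons did nothing. In adults, empty split-GAL4 controls carrying the effector can consistently favor red light while empty GAL4 controls do not, so her existing control cannot justify that assumption. The adult evidence is thin and may not extend to larvae. She has to measure their baseline herself.

Any offset passes whole into her estimates, however many plates she runs. With an attracted baseline, a supposed reward could be inert, and a driver giving an even split could be aversive.

I would repeat the work as follows.

1. Make the empty split-GAL4 cross, matching insertion sites where possible.
2. Raise it beside the candidates on the same retinal food, and alternate genotypes under the same illumination.
3. Run acclimation, illumination, rest and reversed illumination. Thirty seconds each works for adults, but larvae may need longer. Reversal cancels a favored position and leaves light preference untouched.
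4. Score each plate as (lit count − dark count) / total, averaged over the last five seconds of both illuminations.
5. Subtract the control mean from each candidate's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of independent plates. Adjust for testing several drivers.
6. Shortlist lines reliably above the control. Those reliably below it show relative avoidance. Call a line ineffective only when the interval for its difference lies within a previously chosen margin.

She should then overlay the time courses, check that the control holds steady between days, and look for off-target expression in the brain and nerve cord. Each surviving candidate deserves a retest with another driver for the same cells, preferably on a second rig.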